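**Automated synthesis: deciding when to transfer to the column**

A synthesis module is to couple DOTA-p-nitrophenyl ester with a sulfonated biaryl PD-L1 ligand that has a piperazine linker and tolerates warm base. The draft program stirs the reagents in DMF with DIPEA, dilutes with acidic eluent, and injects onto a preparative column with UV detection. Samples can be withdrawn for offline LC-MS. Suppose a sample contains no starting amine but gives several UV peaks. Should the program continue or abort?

Pause it before the acidic dilution. This coupling can leave the intended conjugate with one to three extra p-nitrophenyl groups on the chelator, and the UV trace alone will not identify them. Continuing would send that material to waste, while aborting would sacrifice a workable reaction. For this ligand family in DMF with DIPEA, heating clears the adducts, likely by converting them back to product.

Revise the program as follows.

1. Couple in dry DMF with DIPEA at room temperature until the amine is consumed, allowing about 48 hours.
2. Hold for offline LC-MS. Calculate the neutral product mass as amine + 386.18, and search also at 121.02, 242.04 and 363.06 above it. Skip to step 5 if those heavier species are absent.
3. Set the reactor to 70 °C and stir for 3 hours. This must precede every evaporation or acid addition. The settings are practical ones and are not an optimum.
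4. Sample again. Check that product has grown as well as that adducts have declined, because some adduct may become other compounds. If any persists, try a longer hold or a little water on a withdrawn aliquot before altering the whole batch.
5. Cool the reactor and remove the solvent. Purify on C18 with water/acetonitrile containing 0.1% TFA, using 317 nm to locate p-nitrophenol.

Plan on a final yield of roughly one-third to three-quarters. The adducts' share of the crude mixture is uncertain, and this route has not been shown to give more than immediate purification. Do not reuse the heated program for antibodies or other heat-sensitive ligands, and check it on aliquots before changing the scaffold, solvent or base.

For the present ligand, make the mass check and heated hold the default, with transfer to the column afterwards.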